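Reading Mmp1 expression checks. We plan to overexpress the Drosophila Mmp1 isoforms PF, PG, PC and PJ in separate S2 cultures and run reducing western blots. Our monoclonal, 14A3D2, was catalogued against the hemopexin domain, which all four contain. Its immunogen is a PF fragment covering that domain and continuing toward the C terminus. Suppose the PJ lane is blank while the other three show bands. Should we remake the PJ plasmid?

Usually a blank lane means failed expression, but 14A3D2 misses PJ. Despite the label, its immunogen extends into an alternatively spliced tail.

1. Group identical proteins, because names mislead. PG is the same protein as PF.
2. Align each group with the whole immunogen, because an antibody can bind anywhere within it. Expect complete matches to be detected.
3. Test partial matches separately when your conclusion depends on them, because alignment cannot decide. Here the answers are known: PC is detected and PJ is missed.
4. Keep the plasmid, and reprobe with an antibody raised entirely against shared sequence.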